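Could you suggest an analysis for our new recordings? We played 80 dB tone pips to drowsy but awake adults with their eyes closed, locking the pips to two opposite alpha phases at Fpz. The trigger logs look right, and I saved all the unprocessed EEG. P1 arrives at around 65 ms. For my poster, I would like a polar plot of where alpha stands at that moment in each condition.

Most people would reach for filtfilt and hilbert, but those can nearly merge your conditions at P1, probably by smearing later evoked activity backward. Good onset phases won't prevent this, and it wouldn't mean your triggers failed.

Instead, end each raw window at 65 ms. Fourier transform it, zero negative frequencies, double positive ones, and multiply by a causal band-pass's complex response (alpha frequency ±25%). Invert and plot the last sample's angle. Expect roughly opposite clusters, mostly reflecting prestimulus alpha because the filter lags. Assess targeting separately, at onset.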